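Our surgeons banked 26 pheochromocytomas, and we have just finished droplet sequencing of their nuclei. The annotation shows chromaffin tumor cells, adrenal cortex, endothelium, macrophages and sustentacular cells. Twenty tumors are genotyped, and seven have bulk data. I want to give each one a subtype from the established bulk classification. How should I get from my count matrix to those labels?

Start by setting aside the cortex, endothelium, macrophages and diploid sustentacular cells. Bulk tissue contains them too, but your preparation need not capture them in proportion to their RNA. Left in, they could place a tumor beside cortex-rich references regardless of its subtype.

1. Confirm the neoplastic chromaffin nuclei by inferred copy number, and sum only their raw counts per tumor, without patient integration. Keep an all-nuclei version as a secondary set.
2. Quantile-normalize each set to the log-scale reference.
3. Fit reference expression to batch and genotype, omitting ungenotyped and normal-dominated samples. Subtract each gene's mean observed-minus-expected difference, calculated in your twenty genotyped tumors, from all 26.
4. Take the reference's variable genes, filling gaps with the average of about 15 cosine-nearest bulk samples.
5. Apply the reference centering, project into its fixed map, and label by neighbors. Treat any cortex-defined cluster as contamination.

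Report the neoplastic-only labels by default. Not every lab finds them better, so check both versions against your seven bulk profiles.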